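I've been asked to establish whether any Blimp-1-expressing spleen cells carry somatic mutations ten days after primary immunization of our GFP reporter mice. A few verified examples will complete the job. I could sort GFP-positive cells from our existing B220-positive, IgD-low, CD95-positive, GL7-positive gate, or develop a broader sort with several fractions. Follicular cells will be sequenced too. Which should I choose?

The first option insists on a marker that some true positives lack, which generally distorts counts and proportions. It probably will exclude some here, since GL7 seems to fall as Blimp-1 rises. For a census, I'd have to retrieve the mutated GL7-low bright cells and separate them from the mostly germline GL7-negative dim cells.

But that loss matters only if the conclusion depends on who is missing. I need to show that such cells exist, and the GL7-positive reporter-positive fractions themselves contain mutated cells. Overlooking others cannot undo a verified example.

I'll use the existing gate and sort directly for PCR. I'll keep in-frame sequences without premature stops, count mismatches at well-read bases, and report the cells that clearly exceed the follicular background.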